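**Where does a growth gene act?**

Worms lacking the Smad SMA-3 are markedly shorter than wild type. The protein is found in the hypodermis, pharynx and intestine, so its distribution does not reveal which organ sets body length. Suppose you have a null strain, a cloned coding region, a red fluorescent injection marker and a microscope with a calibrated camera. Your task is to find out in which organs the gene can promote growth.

Data for this question come from extrachromosomal arrays that express the gene under a chosen promoter. Only some offspring inherit an array, so each plate holds both test animals and controls. Any difference between them depends on the promoter's suitability as well as on the tissue.

This matters especially in the hypodermis. The familiar collagen promoters rol-6 and dpy-7 can correct a cuticle mutant and still leave a Smad mutant short, and injecting more DNA may not help. Their cycling with the molts is a plausible but untested cause.

1. Express the cassette from its native promoter in the null strain to define attainable rescue. Retain small introns, remove large ones that might carry enhancers, and confirm that any tag is harmless.
2. **Use elt-3 first for the hypodermis.** Expect partial rescue, perhaps under half the native gain. For the pharynx, use myo-2 in muscle and marg-1 in marginal cells.
3. **Inject the drivers singly and in combination.** A hypodermal construct that fails alone can add substantially to pharyngeal rescue.
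4. Found several lines from fluorescent larvae, since choosing adults invites selection for size.
5. Measure synchronized worms 96 hours after egg laying at 20°C, and again around 120 hours, once all are laying. Rescued worms mature earlier, which exaggerates the first reading.
6. Calculate each line's percentage gain as 100 × (transgenic mean / sibling mean − 1), and set it against the native value.
7. Before excluding a tissue, compare another tissue's driver with and without the failed construct. Added length suggests a contribution.
8. If a non-hypodermal driver rescues, look for hypodermal leakage in long reporter exposures, and confirm that it cannot rescue a dpy-7 mutant when driving dpy-7.

Rescue shows that a tissue can contribute, without proving that it is normally needed. The promoter ranking is also provisional, because laboratories differ and dpy-7 has sometimes worked. Check it using one cassette in one allele.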